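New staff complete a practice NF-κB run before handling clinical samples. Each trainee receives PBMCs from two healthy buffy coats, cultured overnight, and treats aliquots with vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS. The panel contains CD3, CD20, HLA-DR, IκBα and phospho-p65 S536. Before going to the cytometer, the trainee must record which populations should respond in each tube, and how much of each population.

1. Under PMA, record "essentially all" for both T and B cells. Predicting only some T cells borrows the ionomycin requirement from cytokine assays, although protein kinase C activation is enough for this early signal.
2. Enter "no robust response" for monocytes under PMA. Under LPS, enter a strong response for monocytes only. Neither stimulus checks every gate.
3. Stimulate for 30 minutes in the 37°C bath, then add ten volumes of fixative for 10 minutes at 37°C to preserve the signaling state.
4. Hold the cells in methanol-based buffer on ice for 30 minutes so that antibodies can enter, then wash, block and stain.
5. Overlay T cells, B cells and the remaining HLA-DR-positive cells on their respective vehicle controls, because baselines differ. IκBα should fall as phospho-p65 rises, although even complete responses may overlap baseline.
6. Investigate any sizable unmoved T cell subset after PMA. Start with reagent quality, temperature and fixation, because omitting ionomycin should not produce one.
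7. Keep your overlays as a local reference, since these expectations rest on few donors and need rechecking in fresh cells.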